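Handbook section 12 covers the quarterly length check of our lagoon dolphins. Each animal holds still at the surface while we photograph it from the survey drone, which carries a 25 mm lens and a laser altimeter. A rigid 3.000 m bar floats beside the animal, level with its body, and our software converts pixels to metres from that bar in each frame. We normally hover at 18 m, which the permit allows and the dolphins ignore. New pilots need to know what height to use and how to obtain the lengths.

1. Confirm where the scale comes from, because this decides the height. When lengths are scaled from an altimeter, a height error of a few tenths of a metre becomes roughly 2% of length at 18 m, and climbing improves precision. Here the bar supplies the scale. It is the same distance from the camera as the dolphin, so height cancels.

2. Hover at the usual 18 m. Climbing would cost pixels on both animal and bar, with no altimeter error to dilute.

3. Point the camera straight down, keep both subjects near the centre, and apply the lens calibration. This keeps their image scales the same.

4. Select frames showing a straight animal and both ends of the bar. A bent body reads short, and a hidden end spoils the scale.

5. Calculate length as 3.000 m × dolphin pixels / bar pixels. Take both counts from the same frame, since the aircraft drifts between exposures.

6. Repeat on several frames and record the mean and standard deviation, so that poor marking is easy to spot.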